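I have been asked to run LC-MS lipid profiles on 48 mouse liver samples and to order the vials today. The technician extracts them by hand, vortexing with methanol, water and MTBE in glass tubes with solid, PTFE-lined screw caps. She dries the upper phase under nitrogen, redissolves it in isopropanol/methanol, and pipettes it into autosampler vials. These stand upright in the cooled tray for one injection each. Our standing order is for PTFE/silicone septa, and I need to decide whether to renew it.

MTBE and silicone in the same workflow make me pause, so I should trace where they could meet. Trouble arises when a syringe pierces an extraction vial repeatedly and the vial is then vortexed. The PTFE facing cracks, MTBE washes the exposed silicone, and polysiloxanes flood the spectra. That situation calls for plain PTFE discs and a conical, side-port needle.

Here, all the vortexing with MTBE happens in tubes whose caps are never pierced. The ether has been evaporated before the extract reaches an autosampler vial. That vial is punctured once and stays upright, so solvent never washes a damaged septum. These are ordinary injection vials, and PTFE/silicone suits them. Unbacked discs would cost me resealing, which helps preserve the leftover extract, while solving no problem that I have.

I will renew the standing order and leave the needle as it is. The batch will have the usual labeled internal standards added before extraction, a process blank, pooled quality controls and a randomized injection order. The technician can start when the vials arrive.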